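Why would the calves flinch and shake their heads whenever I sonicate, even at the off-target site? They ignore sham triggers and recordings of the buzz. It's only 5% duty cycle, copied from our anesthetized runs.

My best bet is that the intensity is too high for awake animals. Settings that are harmless under anesthesia can still disturb them, and a 5% duty cycle says nothing about how intense each pulse is. The mechanism is uncertain. They may feel it in the scalp, which takes the beam before the skull weakens it, or hear the pulse edges through bone. Neither a sham trigger nor an airborne recording reproduces those.

Heating at trapped air or bone is less likely if the flinch is immediate. I'd pause the current protocol and try these:

1. Find each calf's tolerated intensity. Sonicate for about ten seconds, lowering and retesting until it stays undisturbed. Sheep often need about a third of the anesthetized intensity, but calves may differ. Record each level and match it at the off-target site.
2. If that leaves too little effect, smooth the pulse edges. Start with raised-cosine ramps of about 5 ms on every pulse, and check the shape with a hydrophone. Sub-millisecond pulses won't accommodate that, so try 20 ms pulses at 2.5 Hz, which keeps your 5% gating. If the flinch goes at the same peak pressure, hearing is the likely cause.
3. If it persists, test the skin. Apply similar surface pressure to a clipped, fleshy site far from the head. A twitch there suggests they can feel it, although no response doesn't clear the scalp. Try spreading the beam over more skin with a larger aperture.
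4. If reactions come late or build over trials, check for heat. Clip closely, recouple with degassed gel, and measure skin temperature straight after a train. Lengthen the intervals if it's warming, and avoid horn buds, disbudding scars and the frontal sinus.

Interleave the waveforms you're comparing with sham, and score the video blind. Lower intensity, ramps and new timing can all change the neural effect, so recalculate the exposure and confirm that your target still responds.

If a small reaction remains, add masking matched to the pulse rate, ideally by bone conduction, and keep the off-target site as your main control. Stop and involve your vet if you see skin changes, growing avoidance or head shaking between trials.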